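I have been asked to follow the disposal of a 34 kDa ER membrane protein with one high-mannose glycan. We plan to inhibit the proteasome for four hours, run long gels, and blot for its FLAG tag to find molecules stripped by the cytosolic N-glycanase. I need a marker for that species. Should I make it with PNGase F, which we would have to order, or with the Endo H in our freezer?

I will be identifying a band by its alignment with a standard, and one candidate standard is only nearly the same molecule. It is tempting to excuse that by calculating the mass difference. But a gel responds to charge, conformation and detergent binding too, so the calculation can't guarantee alignment.

The cell's enzyme does what PNGase F does, removing the whole glycan and turning asparagine into aspartate. Endo H keeps the asparagine with one GlcNAc attached. My intermediate could therefore fall just below an Endo H marker, and I might dismiss it as a clipped fragment.

I'll order PNGase F. Despite a difference of only 0.2 kDa, an Endo H product of this size can run perceptibly higher. That rests on one protein, and probably involves more than the sugar's weight, so I should find out what my own gel does.

I'll denature uninhibited lysate in 1% SDS at room temperature and split it into untreated, Endo H and PNGase F portions, adding nonionic detergent before the PNGase F. The complete digests go side by side, lightly and evenly loaded, with the inhibitor sample next to PNGase F. If the digests separate reproducibly, a match to the lower one supports full removal. Otherwise I'll report that the blot cannot tell one sugar from none.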